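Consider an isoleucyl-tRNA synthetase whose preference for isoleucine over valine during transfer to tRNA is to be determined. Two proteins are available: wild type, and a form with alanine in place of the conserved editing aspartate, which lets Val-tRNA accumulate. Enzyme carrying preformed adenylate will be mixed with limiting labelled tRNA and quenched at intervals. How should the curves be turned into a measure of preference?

With enzyme in excess, each tRNA is charged once, and product follows P(t) = A(1 − exp(−kt)). Each fitted k belongs to one protein with one amino acid.

Define the mutation's effect as M = k(wild type, Ile)/k(mutant, Ile), and the preference as D = k(mutant, Ile)/k(mutant, Val). Multiplying gives

k(wild type, Ile)/k(mutant, Val) = M × D.

The tempting comparison across proteins thus equals D only when M is 1. That reportedly holds for *E. coli*. For one eukaryote-like bacterial enzyme, however, M is about 3.5 and D is near 1, so nearly all the apparent preference comes from the mutation.

Steady-state data cannot supply M. Velocity depends on the amount of active enzyme and on the whole cycle, and a step other than transfer limits wild-type turnover.

It follows that k(mutant, Ile) must be measured. Run it beside wild type on a single tRNA preparation, doubling the mutant concentration until k stops rising. Since the half-time is 0.693/k, the existing quench times serve if M is about 1, and multiplying them by M is a sensible first attempt otherwise. Collect both mutant curves on that schedule and take D as the basis for inferring wild-type preference.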